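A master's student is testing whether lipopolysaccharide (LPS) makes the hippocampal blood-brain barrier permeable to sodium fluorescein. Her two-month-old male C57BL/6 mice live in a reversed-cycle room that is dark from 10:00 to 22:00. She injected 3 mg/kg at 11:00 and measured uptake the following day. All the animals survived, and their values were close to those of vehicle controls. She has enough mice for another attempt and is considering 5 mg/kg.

Question 1. What is wrong with simply injecting more?

Answer: The amount needed to open the barrier in one injection may already be lethal to some mice. She could exchange a weak signal for lost animals, with no satisfactory dose between 3 and 5 mg/kg.

Question 2. Which schedule should she use?

Answer: She should administer 2 mg/kg intraperitoneally at 11:00 on day 1 and again on day 2, calculating both from day 1 weights and working under red light. In her room, this is the animals' evening, an hour after darkness begins. Fluorescein follows at 11:00 on day 3, with serum collection and perfusion 45 minutes later. Two modest exposures can produce consistent leak at little risk of death, though the reason has not been established.

Question 3. How will she know that it works in her hands?

Answer: Outcomes conflict between laboratories, and LPS lots differ in strength, so she needs a small pilot with humane endpoint monitoring. She should continue only if treated mice survive and their hippocampus-to-serum ratios stand clearly above those of concurrent vehicle controls.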